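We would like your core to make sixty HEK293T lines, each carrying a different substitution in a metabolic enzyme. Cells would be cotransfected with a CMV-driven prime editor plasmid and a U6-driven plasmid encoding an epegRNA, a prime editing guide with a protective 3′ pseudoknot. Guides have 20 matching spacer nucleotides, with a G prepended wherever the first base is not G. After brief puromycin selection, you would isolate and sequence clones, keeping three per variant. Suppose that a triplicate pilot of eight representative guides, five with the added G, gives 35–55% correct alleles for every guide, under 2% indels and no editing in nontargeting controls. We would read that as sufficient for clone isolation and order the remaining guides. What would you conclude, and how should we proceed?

The figure I would record is the fraction of reads carrying the substitution, whereas what they need is living clones. For one to stand for the other, the reads must come from the chromosome, sample its alleles fairly and represent cells that can grow.

Could leftover plasmid supply the edited reads? The epegRNA encodes the substitution, but its short template would not carry both flanking primer sites of an ordinary genomic amplicon. Sequencing error or a pre-existing variant should also appear in the nontargeting controls, which are clean. A small substitution is unlikely to amplify preferentially, so I believe the percentage.

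Could the added G spoil some of the remaining guides? It serves U6 initiation and can leave a mismatch at the far end of the spacer, while the edit is copied from the 3′ extension. More directly, five pilot guides carry it, and all five worked in triplicate. I have no reason to redesign them.

Next, the allele fraction could stay constant while the yield of fully edited cells changes. I know HEK293T is roughly triploid, although I don't know the copy number here. With three independently edited copies, 35–55% gives about 4–17% fully edited cells, or three such clones per 18 to 70 screened on average. Alleles in one cell share the same supply of editor, so the real yield will probably be better. That affects how many clones I pick, but it is workable, and the planned sequencing already reveals remaining wild-type alleles.

Finally, edited cells have to survive cloning. A substitution that cripples the enzyme might slow growth, but nothing says the enzyme is essential in this medium, and further piloting of these eight would not predict the other fifty-two. Likewise, eight successes leave room for a few weak guides, which production will expose at little cost.

None of these possibilities undermines their reading, and I am confident that most variants will come through. I would call the pilot sufficient, order the remaining guides as designed, and isolate and sequence clones, keeping three per variant.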